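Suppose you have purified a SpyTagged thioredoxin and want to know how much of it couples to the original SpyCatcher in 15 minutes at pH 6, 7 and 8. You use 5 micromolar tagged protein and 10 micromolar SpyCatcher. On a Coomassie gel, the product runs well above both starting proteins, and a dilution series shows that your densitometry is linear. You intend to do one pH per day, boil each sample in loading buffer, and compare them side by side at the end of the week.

The part of this plan to change is the wait between boiling and loading. Coupling can apparently carry on in a boiled sample, possibly because some SpyCatcher refolds. The bond is irreversible, so the error only goes upward, and your first pH could win simply by being oldest. Linear densitometry tells you how much conjugate is present, but it cannot tell you when it formed.

Here is what you do. First, set up the gel before any reaction ends. Second, time the starts so that all three reactions finish together. Third, at 15 minutes, add SDS buffer, heat at 95 °C for five minutes, and run the gel at once. Electrophoresis pulls the partners apart. If you need separate days, run a new gel each day with the same unreacted reference.

Fourth, measure the unshifted thioredoxin band, U, and an equally loaded unreacted lane, U0. Your coupled fraction is 1 − U/U0. With Coomassie you may also use (C/Mc)/(C/Mc + U/Mu), where C is the conjugate intensity, and Mc and Mu are the masses of the conjugate and tagged protein.

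What if you really cannot load that day? You could add a large excess of free SpyTag peptide before heating, to use up the SpyCatcher, and freeze aliquots at −80 °C. That is sensible but unproven, so test it. Divide an incomplete reaction, running one portion immediately and the rest after your longest storage, thawing included. Also denature each partner alone, combine them at working concentrations, and run that mixture fresh and stored. You need fresh and stored values to match within replicate variation, and negligible conjugate in the mixture.

Inflation of around twofold may be possible, but the evidence is slight and the dependence on time and temperature is unknown. Never just halve an old number. Call it an upper bound and repeat the reaction.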